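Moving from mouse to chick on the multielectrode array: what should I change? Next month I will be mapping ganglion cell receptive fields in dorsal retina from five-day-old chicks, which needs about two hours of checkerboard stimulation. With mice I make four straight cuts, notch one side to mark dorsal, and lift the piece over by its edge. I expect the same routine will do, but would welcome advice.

Change both the final cut and the transfer. People who record from chick find that corners tend to set off spreading depression. It advances a few millimetres each minute, so one corner can cost you light responses over the entire array. Whether the shape is responsible or the injury from cutting and handling is unsettled, but small injuries certainly trigger waves.

A square is fine for the initial 4 × 4 mm slab. Once the retina is free, cut it down to 2–3 mm and round every corner. As precautions, discard folded parts and replace your notch with a drawing. Move the piece in a spoon, then snip off anything the forceps damaged. Rounding hasn't been proved to help in isolation, but a good preparation handled this way can respond for hours.

After about half an hour of attachment, verify steady flash responses before starting the checkerboard, and keep an eye out for a creeping milky front. Keep your squares for mouse, and use rounded, spoon-carried pieces for chick.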